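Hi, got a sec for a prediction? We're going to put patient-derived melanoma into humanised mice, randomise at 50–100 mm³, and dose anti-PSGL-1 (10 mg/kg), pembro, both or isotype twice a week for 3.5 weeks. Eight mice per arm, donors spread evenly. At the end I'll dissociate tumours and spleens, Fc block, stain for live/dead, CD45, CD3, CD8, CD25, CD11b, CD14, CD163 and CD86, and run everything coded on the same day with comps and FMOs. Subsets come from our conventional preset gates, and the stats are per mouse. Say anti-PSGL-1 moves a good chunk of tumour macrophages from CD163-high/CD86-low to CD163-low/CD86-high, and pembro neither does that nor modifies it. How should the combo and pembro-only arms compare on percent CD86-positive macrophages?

Your supposition gives the combination the anti-PSGL-1 shift and leaves pembro alone at baseline, so the question is whether the measurement could hide that difference.

Preset gates are unlikely to create or reverse it. The same boundaries applied to coded samples on one day treat the arms alike, and your CD11b/CD14 parent gate needn't depend on CD163, which is changing. The more relevant gating issue is a ceiling, because human macrophages often express some CD86 at rest. If the low population already sat almost entirely above the FMO threshold, percent positive would barely move despite brighter staining. With a dim population straddling or below the threshold, a substantial move to CD86-high will register, though perhaps by less than the full fraction converted. Recording CD86 median intensity and the CD163-low/CD86-high fraction covers this without extra staining.

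Cell numbers could also limit you, since human myeloid reconstitution is modest in many humanised strains. As a rough estimate, a million recovered cells with 0.1–1% human macrophages gives 1,000–10,000 events, for a counting error of about 0.5–1.5 percentage points. Even 200 events gives only about 3.5 points. Converting a good chunk, say 20–30 points, comfortably exceeds that, so only nearly macrophage-free tumours would be a problem.

I expect the combination to show a clearly higher percentage of CD86-positive tumour macrophages than pembro alone. It should look about the same as anti-PSGL-1 alone, while pembro should resemble isotype. Purely for illustration, a 30% baseline and a 25-point shift would give about 55% with the combination and 30% with pembro. That gap would be the anti-PSGL-1 effect and would not indicate synergy.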